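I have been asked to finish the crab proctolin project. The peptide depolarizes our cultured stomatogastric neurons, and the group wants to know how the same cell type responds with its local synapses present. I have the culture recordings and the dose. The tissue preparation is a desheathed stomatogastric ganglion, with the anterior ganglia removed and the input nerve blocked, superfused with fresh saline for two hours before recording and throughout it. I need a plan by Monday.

My first question is whether these cells will already be bathed in proctolin. When tissue keeps releasing a modulator, the response can be saturated before I add any. A dose that works in culture then does almost nothing, and it is easy to blame inhibitory synapses. In that situation I would suppress the internal supply and try the dose again.

That requires an active source, though. Proctolin is released into this ganglion by projection neurons whose cell bodies lie in the anterior ganglia. Those ganglia are gone, the nerve carrying their axons is blocked, and fresh saline has been washing the tissue for two hours. There is no sustained supply to suppress, so the ordinary comparison will do.

First, I will identify the cell by matching its spikes to the motor nerve recording, then wait for a stable baseline. Saline and temperature should match the culture recordings.

Second, I will apply the culture concentration, allowing for the delay in the tubing. I will also switch between two lines of plain saline to catch any artifact of changing solutions.

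Third, I will read the potential between spikes before application and at the same fixed times used for the cultures. Each response is the later value minus the starting value. If the peptide starts a rhythm, I will measure the troughs consistently and report the bursting separately, since an oscillating cell has no single resting potential.

Fourth, I will wash the peptide out and check that the cell returns to baseline.

Finally, I will estimate the difference between tissue and culture responses, with a confidence interval, counting animals as the replicates. If the two differ, local synapses, peptide access or breakdown, and changes during culture are reasonable things to examine next. I can book the rig with the preparation as it stands.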